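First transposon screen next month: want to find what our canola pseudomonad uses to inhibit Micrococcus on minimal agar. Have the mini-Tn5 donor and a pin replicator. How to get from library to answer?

Screen for lost halos, map the insertions, then complement. First check that pinned wild type gives clear, separate zones, and whether 100 µM ferric chloride abolishes them, suggesting a siderophore or iron-regulated compound.

Select mutants from several independent matings on minimal citrate agar with the transposon's antibiotic, which excludes the E. coli donor and auxotrophs. Array 5,000 to 10,000 in 96-well plates with wild-type controls and freeze glycerol copies. Pin onto antibiotic-free minimal agar seeded with Micrococcus and score after one to two days at 28 °C.

Purify and retest mutants that grow normally but lack halos, then map by arbitrary PCR against the parent's genome (sequence it now). Expect some gacS/gacA regulatory hits, but prioritise biosynthetic clusters hit repeatedly. Confirm by clean deletion and complementation, and compare extracts by LC-MS to find candidate compounds.

If hits fall in pyoverdine genes, test purified pyoverdine at culture concentrations before naming it, since these mutants may also lose a separate antimicrobial. If it inhibits only weakly, fractionate wild-type cultures and follow the activity.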